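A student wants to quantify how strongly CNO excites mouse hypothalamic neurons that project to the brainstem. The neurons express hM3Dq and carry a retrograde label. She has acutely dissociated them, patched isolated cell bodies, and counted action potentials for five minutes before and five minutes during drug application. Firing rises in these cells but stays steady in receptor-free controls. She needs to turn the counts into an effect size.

A hasty claim of activation could have the wrong sign if CNO were acting on terminals, where hM3Dq can lower release. Results there differ among labs, so check evoked currents in such experiments. Here the cell bodies are isolated, and no release step separates receptor from readout, so the ordinary calculation holds.

A neuron firing at mean rate r for time T produces N = rT spikes. Hence r = N/T, and the effect in hertz is (CNO count − baseline count)/300 seconds. She should compare these differences with controls and report excitation.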